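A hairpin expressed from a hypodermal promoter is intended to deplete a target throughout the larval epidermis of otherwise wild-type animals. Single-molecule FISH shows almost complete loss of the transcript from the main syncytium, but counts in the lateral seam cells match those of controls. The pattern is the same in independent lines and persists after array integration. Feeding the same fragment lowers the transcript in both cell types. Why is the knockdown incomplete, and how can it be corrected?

Most likely the promoter is active in hyp7 but weak or silent in the seam. Seam cells are separate from the syncytium, so they need to make their own dsRNA or import it, and a hypodermal hairpin can leave them unsilenced even with systemic RNAi intact. Feeding shows that they are capable of RNAi and that the fragment works, while the consistency across lines and after integration argues against mosaicism.

To confirm this, drive a nuclear fluorescent protein from the identical promoter fragment and compare it with a seam marker at the stage used for FISH. Probing for the hairpin RNA itself is an alternative.

The fix is to add a second copy of the hairpin under a seam promoter, such as the first intron of srf-3 fused to a minimal pes-10 promoter, the SCM element or a characterized seam-specific egl-18 or arf-3 fragment, keeping the original for hyp7. Start at about 20 to 50 ng/µl, verify the inverted repeat before injecting, and repeat the FISH in two or three lines with probes outside the hairpin. Some hairpins do spread, so check neighboring tissues too if specificity matters. If the original promoter proves active in the seam, its expression is probably too weak or too late, and the same fix applies.

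Feeding is simpler if tissue restriction doesn't matter. If it does, feed an rde-1 mutant rescued in both hyp7 and the seam.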